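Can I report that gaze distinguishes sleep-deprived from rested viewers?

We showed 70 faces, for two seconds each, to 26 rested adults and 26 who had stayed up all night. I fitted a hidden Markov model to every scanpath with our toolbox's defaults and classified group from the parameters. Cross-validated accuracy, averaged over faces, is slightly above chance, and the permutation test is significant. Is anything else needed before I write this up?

Yes, check whether it survives refitting. These models are initialized randomly, and the seed alone can decide significance, even with 70 faces averaged. Your permutation test held one set of fits fixed, so it cannot detect this.

Commit to at least ten seeds, and rerun the fitting, cross-validation and participant-level permutations under each. Confirm that shuffled labels score near 50%, and look for leakage if they score well above it. Publish each seed's mean and median accuracy, chance level and p-value, never just the best run. If significance comes and goes, describe the finding as fragile.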